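Lignin carrying only a few attachment groups can take up nearly all the enzyme offered to it, yet show very little activity. The carrier's exposed, water-repelling backbone probably grips the protein and inactivates it, although it was meant only as scaffolding.

Antibody-coated beads that hold vesicles during electrical loading with RNA also take up the RNA themselves. Enough survives washing to make pulsed and unpulsed samples look alike, hiding real loading. In both cases, the support seems to bind on its own account.

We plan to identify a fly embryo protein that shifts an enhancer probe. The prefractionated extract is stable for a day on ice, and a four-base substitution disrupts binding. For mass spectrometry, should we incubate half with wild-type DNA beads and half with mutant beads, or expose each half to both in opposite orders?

DNA beads are another such support. Unrelated proteins stick to both sets and, like the stray RNA, can obscure the real difference. Some factor also sticks to mutant beads, so deleting shared proteins may delete the answer. Coating the whole surface is no solution, because the DNA must stay accessible.

Take the second route, which removes sticky proteins from both halves and the factor from the control. Add poly(dI-dC), titrating from about 15 µg/mL, and bind for an hour in the cold. Put the mutant-bead supernatant on fresh wild-type beads, and the wild-type-bead supernatant on fresh mutant beads. Incubate, wash alike and elute with salt. Experience with this design is limited, so confirm that only the final wild-type eluate shifts the probe before submitting both.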